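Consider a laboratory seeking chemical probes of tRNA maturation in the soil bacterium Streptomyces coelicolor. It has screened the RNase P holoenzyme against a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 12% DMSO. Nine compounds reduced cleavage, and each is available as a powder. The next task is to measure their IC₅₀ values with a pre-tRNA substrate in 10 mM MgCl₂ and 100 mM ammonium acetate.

Titrate DMSO against the pre-tRNA reaction, in its own buffer, before dissolving any powder. Measure initial rates at 0, 0.5, 1, 2, 5 and 12%, divide each by the solvent-free rate, and accept only levels with a ratio near one.

Carrying over 12% is likely to slow cleavage severely, because tolerance depends on enzyme, substrate and buffer together. Bacterial RNase P can withstand 30% DMSO on a minihelix at high magnesium and salt, yet only about 2% under more native conditions. These limits rest on few assays, so the titration decides for this species.

The percentage required is 100 × highest dose / stock concentration. If the reaction tolerates that much, keep DMSO. Otherwise, concentrate the stocks or dissolve the powders in PEG 200, aiming for 10% in the reaction and checking both solubility and PEG tolerance.

Collect the curves within the linear phase, and include solvent-free wells, since normalization to vehicle conceals solvent inhibition. Finally, verify the fluorescence results on a denaturing gel.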